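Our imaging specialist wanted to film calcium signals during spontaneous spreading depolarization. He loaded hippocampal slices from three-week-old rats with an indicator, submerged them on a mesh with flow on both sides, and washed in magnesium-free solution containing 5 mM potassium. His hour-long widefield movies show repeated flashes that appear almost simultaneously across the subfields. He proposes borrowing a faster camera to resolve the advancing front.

**Review**

Change the animal before the camera. Those flashes are probably seizure-like events, since spreading depolarization creeps along at a few millimetres per minute. In this solution, submerged rat slices usually seize and seldom produce the wave, even when young and superfused on both faces.

He should put mouse slices on the same mesh and expect waves in about four out of five. He must keep the flow underneath, or the yield falls to about one in five. If he needs rats under that microscope, he should apply focal potassium and report the waves as evoked.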